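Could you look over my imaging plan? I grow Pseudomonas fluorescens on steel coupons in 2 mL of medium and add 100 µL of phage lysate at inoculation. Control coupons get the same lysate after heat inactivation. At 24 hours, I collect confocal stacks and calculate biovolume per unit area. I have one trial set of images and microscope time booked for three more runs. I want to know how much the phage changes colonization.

Before the next run, add coupons that receive 100 µL of plain medium, and make them your reference. Heated lysate cannot infect, but it can still increase biofilm. If yours does, dividing by it will shrink any stimulation by live phage and inflate any reduction. A microscope is as vulnerable to this as a plate reader, because the extra material is really on the coupon.

Image all three groups with identical settings and thresholds. Average the fields for each coupon, then the coupons within each run. Calculate 100 × (live − medium)/medium and, as a separate result, 100 × (heated − medium)/medium. Summarize both across runs.

Evidence for this effect is limited and labs disagree, so check heated/medium on your own steel. Only a ratio near one would let you use either control. Your trial images show whether heating changes what the lysate does, but cannot give its overall effect.

The medium comparison measures the whole lysate. To distinguish particles from debris, include purified phage or phage-free lysate.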